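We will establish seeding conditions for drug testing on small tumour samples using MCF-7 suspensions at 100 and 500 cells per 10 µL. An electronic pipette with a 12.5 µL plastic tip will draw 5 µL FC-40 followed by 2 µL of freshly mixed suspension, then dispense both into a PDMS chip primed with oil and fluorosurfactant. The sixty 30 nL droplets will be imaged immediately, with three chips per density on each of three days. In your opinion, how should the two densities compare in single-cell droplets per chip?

Let's start with the loading. Our densities are 10 and 50 cells per µL, so a 30 nL droplet averages 0.3 or 1.5 cells. Sixty droplets use 1.8 of our 2 µL, which is tight but sufficient, and each load contains about 20 or 100 cells.

Could settling spoil this? We estimate that MCF-7 cells sink at roughly 10 µm per second, or 0.3 mm in half a minute, against a plug a few millimetres long in the tip. A pause of minutes would matter, but prompt loading should cause little bias. Could cells be lost to the tip or clump? We would need to lose about 60% at both densities to push the comparison above a threefold difference, which is unlikely with a brief transfer of freshly mixed cells.

So we can use Poisson statistics, where the single-cell fraction is the mean multiplied by e to the minus mean. We expect about 13 single-cell droplets per chip at the lower density and 20 at the higher, each varying by roughly three or four. Five times the cells buys only 1.5 times the singles, because multiply occupied droplets rise from about 2 to 27. For scarce samples, the lower density uses cells much more efficiently.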